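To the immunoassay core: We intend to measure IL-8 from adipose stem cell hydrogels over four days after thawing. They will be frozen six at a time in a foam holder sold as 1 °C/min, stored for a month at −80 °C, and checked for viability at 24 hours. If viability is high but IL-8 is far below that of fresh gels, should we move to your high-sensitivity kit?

Changing kits would assume that cells which pass an undemanding test are fit for a demanding one. Outward normality often outlasts function, so that assumption errs on the hopeful side. Mice carrying a protein altered to resist cutting can resemble full knockouts, even though the protein is abundant, correctly located and properly paired.

Your stain gives the same limited reassurance. It reports intact membranes, while secretion takes days of sustained work. A better kit might simply measure injured cells more precisely.

We would examine the freezing first. Holders with that rating can differ about threefold in cooling time, and rapid cooling probably explains why apparently viable gels sometimes secrete weakly, cease growing and lose cells later. Log a dummy vial within your six-vial load for about four runs. Expect roughly 30 minutes from −10 to −40 °C, and treat reaching −80 °C within an hour as a warning. If necessary, add thermal mass or change holders and log again. Then repeat IL-8, cell counts and viability at 24 and 96 hours beside unfrozen gels.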